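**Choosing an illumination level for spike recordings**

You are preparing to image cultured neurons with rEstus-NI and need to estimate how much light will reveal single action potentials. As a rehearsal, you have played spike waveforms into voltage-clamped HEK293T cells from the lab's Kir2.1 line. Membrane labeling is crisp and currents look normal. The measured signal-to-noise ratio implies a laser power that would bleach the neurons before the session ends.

**Likely cause:** Your rehearsal may underestimate the sensor. Kir2.1 can remove half or more of the rEstus-NI response and push its midpoint positive. This requires no ion flow, so series-resistance compensation cannot restore the signal.

**Check:** Record matched cells with and without Kir2.1 between −120 and +80 mV. Normalize to −120 mV and compare midpoints and ΔF = F(−120) − F(+80).

**Remedy:** Recalculate power from spike waveforms in cells lacking the channel, then confirm in neurons, where native Kir2.1 effects are unmeasured. Under shot noise, a halved response quadruples the apparent light requirement.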